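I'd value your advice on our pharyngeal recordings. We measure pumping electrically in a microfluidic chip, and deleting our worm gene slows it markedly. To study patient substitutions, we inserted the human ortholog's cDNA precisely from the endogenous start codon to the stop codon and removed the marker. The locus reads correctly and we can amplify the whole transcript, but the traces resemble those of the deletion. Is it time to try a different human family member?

Detecting a transcript does not show that an animal makes enough protein. A human cDNA between the worm's own promoter and 3′ UTR can mimic a deletion even though the protein is capable of substituting, whichever instrument records the phenotype. I would keep your candidate and proceed as follows.

1. Overexpress it in the relevant tissue from an extrachromosomal array. Improved pumping points toward the knock-in's expression design.

2. Most importantly, remake the allele with the native promoter, GFP::T2A, the in-frame cDNA and stop codon, and the unc-54 3′ UTR. Retain a downstream loxP-flanked cassette with neomycin resistance and pharyngeal GFP. This combination works for PTEN at daf-18. It rests on that one gene and has not been dissected, so adopt it whole.

3. Record it alongside wild type and a matched null in one session. Require clear rescue before adding patient substitutions and an inactive control.

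If your gene depends on its own 3′ UTR regulation, or the human protein cannot work with worm partners, edit conserved residues in the worm gene instead.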